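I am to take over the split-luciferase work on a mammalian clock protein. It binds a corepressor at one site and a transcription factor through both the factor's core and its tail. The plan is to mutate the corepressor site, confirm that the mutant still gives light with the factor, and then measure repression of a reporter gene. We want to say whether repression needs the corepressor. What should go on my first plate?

Light will tell me that the two proteins meet, but it won't tell me how many contacts hold them. If my substitution also spoils the core contact, the tail could keep the well glowing. I have no evidence that it does so in this protein, which means I have to look.

So I need three versions of the factor: whole, without the core binding region and without the tail. Each gets paired with wild type and mutant on one plate, with expression matched. I'll use identical clock constructs in the repression assay, since a convenient fragment might tolerate the mutation differently. Wild type has to glow above background with all three, or I can't interpret a dark mutant well.

Should the mutant lose one, I'll disable each contact separately and measure repression beside an unaltered control. If repression needs the lost contact, this mutant can't tell me about the corepressor.

I'll favor the corepressor explanation only if the mutant tracks wild type across all three. Otherwise I'll write up any lost repression as confounded.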